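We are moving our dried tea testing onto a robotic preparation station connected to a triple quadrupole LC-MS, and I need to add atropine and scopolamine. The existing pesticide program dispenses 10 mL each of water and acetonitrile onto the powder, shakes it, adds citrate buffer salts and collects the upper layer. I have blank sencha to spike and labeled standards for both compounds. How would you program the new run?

Your first dispense creates an aqueous layer that the robot leaves behind. At citrate pH, about 5 to 5.5, both alkaloids are over 99% charged, which probably keeps much of them there. Expect markedly smaller peaks with water, whichever spectrometer follows.

1. Switch off the water line. Give 2.5 g of powder the labeled standards and 20 mL of acetonitrile.
2. Vortex for one minute and shake for 30 minutes.
3. Dispense about 1.6 g of your citrate salt mixture, vortex and centrifuge.
4. Clean 6 mL with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate, then spin again.
5. Dry 5 mL under nitrogen at 40 °C, redissolve in 250 µL of methanol and filter.

The evidence is limited, so also program a wetted version with the same acetonitrile volume. For each version, divide raw areas from sencha spiked before extraction by those from extract spiked afterward. Internal standard ratios would conceal the loss. Restore the water only if this comparison supports it.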